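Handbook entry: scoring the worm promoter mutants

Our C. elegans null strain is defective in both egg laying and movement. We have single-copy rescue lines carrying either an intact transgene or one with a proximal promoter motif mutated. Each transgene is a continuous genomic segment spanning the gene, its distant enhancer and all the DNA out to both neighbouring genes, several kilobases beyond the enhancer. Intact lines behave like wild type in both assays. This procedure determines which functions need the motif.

1. Confirm the construct map. An enhancer trimmed near its core can rescue marginally and exaggerate a motif's role, which is why Lotus NIN work calls for about 5 kb instead of 1 kb. Our enhancer retains its native flanks and spacing and rescues both functions fully. Use the existing lines, because there is no trimming to correct.

2. Grow wild-type, null, intact and mutated lines together, and assay them at the same age. Age and culture conditions affect both behaviours.

3. Score egg laying and movement separately, without knowing the genotype. A motif may serve one function and leave the other untouched.

4. Divide rescued animals by animals scored for each function, using independent lines. Agreement among lines guards against an unrelated mutation or a damaged insert.

5. Compare mutated with intact lines and accept the direct reading. If both functions fail, report that the transgene needs the motif for both. A claim about absolute necessity at the native gene would require editing that site.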